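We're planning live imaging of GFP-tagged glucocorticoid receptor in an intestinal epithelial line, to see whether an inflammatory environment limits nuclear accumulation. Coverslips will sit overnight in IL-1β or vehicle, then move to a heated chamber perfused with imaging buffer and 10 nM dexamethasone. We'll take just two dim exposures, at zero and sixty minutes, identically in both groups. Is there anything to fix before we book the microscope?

**Best answer:** Bleaching should be negligible with only two dim exposures, matched between groups.

I'd look instead at the move from the environment you care about into a standard assay solution. Any such transfer turns a test of exposure into a test of memory. Cells may need many hours to enter a state and still leave it quickly when the stimulus is gone.

Your perfusion will flush away the IL-1β for the entire time that receptor is accumulating. If the inhibition depends on its continued presence, the groups will converge, and you'll wrongly report that inflammation makes no difference in gut cells.

There is a concrete reason to suspect this. In a lung epithelial line, 5 ng/mL IL-1β lowers nuclear receptor by around 30% if given overnight and kept through an hour of dexamethasone. Either period by itself does nothing detectable. With the cause unknown, I can't promise the same behaviour or size for your cells and tagged receptor.

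Before the main run, prepare a second steroid reservoir containing IL-1β at your overnight concentration. Perfuse both pretreated and untreated coverslips from each reservoir at the same flow rate, giving four arms. If your line behaves similarly, only pretreated cells perfused with cytokine should show a clear deficit. Use that arm to answer your question, and read any null result in plain buffer against it.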